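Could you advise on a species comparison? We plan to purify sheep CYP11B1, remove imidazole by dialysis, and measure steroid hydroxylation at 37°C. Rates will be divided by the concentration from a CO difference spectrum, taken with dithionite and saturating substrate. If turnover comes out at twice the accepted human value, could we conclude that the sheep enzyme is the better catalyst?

Your denominator counts only molecules that complete a preparatory reaction. Whenever detection depends on a further event, real examples can stall before it and vanish from the total. Yeast geneticists meet this when scoring DNA repair by growth: some mutant colonies have correctly rebuilt a nutritional gene yet, for unknown reasons, fail to grow on the test plate.

Your further event is reduction, without which heme cannot bind CO. Enzyme that dithionite leaves ferric may still make product in the activity assay. Missing half of it would create your entire twofold advantage.

Human CYP11B1 is only partly reduced by dithionite, even when saturated with substrate, so this assay underestimates it. For sheep that is a suspicion, which you can settle by looking for a surviving peak near 392 nm in the absolute spectrum after dithionite and CO.

Measure both species yourself. Add 400 µM 11-deoxycorticosterone to about 1 µM pure ferric enzyme, check for a clean shift that more steroid cannot increase, and use ε393 = 96 mM⁻¹ cm⁻¹. Cross-check by CO with 5 mM Cymal-5 replacing substrate. That allows full conversion of the human enzyme, but verify it in absolute spectra for both before comparing turnover.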